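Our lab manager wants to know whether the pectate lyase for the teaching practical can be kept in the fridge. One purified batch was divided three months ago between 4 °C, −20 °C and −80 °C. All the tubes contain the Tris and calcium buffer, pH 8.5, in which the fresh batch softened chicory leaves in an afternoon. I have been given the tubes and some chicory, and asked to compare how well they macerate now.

Is it fair to run these in one buffer? That becomes a problem when different enzymes have different pH optima, since the buffer then helps some and holds others back. In that case I would measure their profiles and give each its own solution.

These tubes, though, all hold the same protein from the same batch, in a buffer where it is known to work. There are no differing optima to accommodate. Profiling and dialyzing each would only add handling losses to the storage losses I am trying to see, so I'll use the usual buffer.

I'll bring the samples to room temperature, spin them, and dilute them identically to a nominal 0.3 mg/mL. Each of several leaves gets all three, plus buffer alone and heat-inactivated enzyme, with positions rotated. I'll check softness at five hours and again daily. If every enzyme patch collapses, I'll repeat with more dilute samples. If the refrigerated tube consistently lags behind the frozen ones, I can put that down to storage.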